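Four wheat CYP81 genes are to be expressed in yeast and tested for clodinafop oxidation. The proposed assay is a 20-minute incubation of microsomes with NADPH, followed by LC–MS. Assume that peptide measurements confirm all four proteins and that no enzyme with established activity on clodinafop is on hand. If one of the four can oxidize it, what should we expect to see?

You may see nothing, and the reasoning runs as follows.

1. A peak appears only when the sampled product exceeds the detection limit. A blank therefore limits how much product that assay delivered, without showing that the enzyme cannot make it.
2. Certain wheat CYP81s give small amounts of clodinafop product in 24-hour yeast cultures and none detectable in microsomes. Longer exposure may be why, but that is unproven.
3. An active and an inactive candidate can thus give identical microsomal traces. Peptide measurements cannot separate them, because they also count inactive protein.
4. A known clodinafop oxidizer could validate the format, but you have none. Another herbicide cannot substitute, since the better format depends on the substrate: nicosulfuron can give product in microsomes and none in culture medium.

Each microsomal negative therefore needs a whole-cell test. Give 1 mL of induced culture 25 µM clodinafop, incubate for 24 hours at 30 °C, and compare its supernatant with an empty-vector control by LC–MS, watching for even a small peak.

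Count product absent from the control as turnover. If neither format gives any, check clodinafop stability and cell extracts before concluding that no activity was detected under these conditions.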